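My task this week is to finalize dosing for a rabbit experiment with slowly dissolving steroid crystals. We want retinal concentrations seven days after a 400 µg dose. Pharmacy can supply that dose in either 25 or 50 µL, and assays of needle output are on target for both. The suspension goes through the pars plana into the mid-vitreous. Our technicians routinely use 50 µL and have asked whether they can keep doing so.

Volume would worry me if these crystals were going under the conjunctiva. There, a large, dilute bleb can deliver several times less to the retina than a compact deposit, possibly because spreading exposes it to more conjunctival blood vessels and lymphatics. But our dose goes into the vitreous, so no depot spreads against those vessels, and that argument gives me no reason to change. I'll approve the routine 50 µL, keep the usual checks on eye pressure and leakage, and measure day-7 retinal levels as planned.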